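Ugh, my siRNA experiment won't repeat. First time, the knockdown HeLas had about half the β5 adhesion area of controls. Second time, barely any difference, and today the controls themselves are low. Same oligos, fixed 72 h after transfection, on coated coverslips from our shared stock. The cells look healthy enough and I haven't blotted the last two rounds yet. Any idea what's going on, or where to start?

With the controls dropping too, I'd suspect the shared coverslips first, since an ageing or uneven coating could erase the difference.

- Plate untransfected cells on shared and freshly coated coverslips (5 µg/mL vitronectin, one hour at 37°C), then stain together at 48 hours. If fresh ones rescue the area, coat your own.
- Blot any saved lysates now, as weak knockdown could explain round two, though not low controls. If it's poor, use fresh siRNA aliquots and transfection reagent.
- Compare confluence, passage and serum lot with round one. Reseeding equal numbers 24 hours after transfection evens out density.

If both coatings look poor, try fresh antibody, test for mycoplasma and thaw earlier cells. Treat the original halving as provisional until it repeats with good controls and confirmed knockdown.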